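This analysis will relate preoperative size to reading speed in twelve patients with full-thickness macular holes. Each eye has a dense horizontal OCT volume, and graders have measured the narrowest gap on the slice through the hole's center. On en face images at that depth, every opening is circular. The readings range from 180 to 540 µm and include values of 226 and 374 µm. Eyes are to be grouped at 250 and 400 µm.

The openings are circular, so a central slice gives the same width in any direction. Horizontal scans read low when they miss the center or when an oval hole is widest along another meridian, because size is defined as the narrowest gap in the widest meridian. Neither condition applies to these eyes.

We will therefore group the recorded values without adjustment. The 226 µm hole will be classed as small and the 374 µm hole as medium. We will state the scan mode and summarize reading speed within each group.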